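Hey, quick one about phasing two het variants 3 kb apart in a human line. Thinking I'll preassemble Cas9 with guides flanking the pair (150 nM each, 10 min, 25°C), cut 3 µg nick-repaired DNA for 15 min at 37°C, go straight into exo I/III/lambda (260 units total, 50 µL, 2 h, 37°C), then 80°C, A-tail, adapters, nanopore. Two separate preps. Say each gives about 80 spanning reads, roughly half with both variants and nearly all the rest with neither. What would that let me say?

That would say the variants are in cis, with both on one homologue and the reference alleles on the other. Each spanning read reports both sites on a single molecule, so you'd have roughly 40 observations of each haplotype per prep. If they were in trans, nearly every read would carry just one variant. A few single-variant reads are expected from basecalling errors, and with no PCR there's no opportunity for template switching to scramble the phase.

The step I'd think about is the two-hour digestion, because the target survives only while Cas9 shields its ends. If Cas9 came off, the exonucleases would eat the target along with the background. But Cas9 commonly stays bound to cut DNA for hours in vitro, and you aren't heating it off until the digestion is over. More importantly, losing protection would cost you reads. It couldn't turn molecules carrying one variant each into molecules carrying both or neither. Getting about 80 spanning reads in each prep would itself show that enough target survived, and the roughly even split would show that both homologues came through.

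So the cis reading holds, and I wouldn't change the digestion on that account. You could write: "The two variants are in cis, supported by approximately 80 spanning nanopore reads in each of two independent, amplification-free preparations, with about half carrying both variants and nearly all the remainder carrying neither." Put the counts for all four allele combinations alongside that, separately for each prep.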